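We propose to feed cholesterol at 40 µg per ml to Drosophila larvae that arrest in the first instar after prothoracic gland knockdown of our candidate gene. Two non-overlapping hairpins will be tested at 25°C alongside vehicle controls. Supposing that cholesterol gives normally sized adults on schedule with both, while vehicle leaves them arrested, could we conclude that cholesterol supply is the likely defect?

Reviewer's comment: Off-target silencing is the obvious concern, but agreement between two unrelated hairpins would make it unlikely.

The proposal also infers a cause from improvement after a supplement. Such inferences go wrong when an early gain stands in for a recovery that never follows. In this gland, extra cholesterol can carry larvae with many weakened enzymes into a small, stalled second instar, probably through residual activity. That molt cannot locate a defect.

Your supposed result, however, is normal adulthood. No later developmental hurdle would remain unobserved, and complete cholesterol rescue is the recognised behaviour of a supply defect, such as npc1a knockdown. The usual reading would therefore hold. Run the feeding as proposed and, if it comes out this way, report impaired cholesterol uptake or trafficking as the likely explanation.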